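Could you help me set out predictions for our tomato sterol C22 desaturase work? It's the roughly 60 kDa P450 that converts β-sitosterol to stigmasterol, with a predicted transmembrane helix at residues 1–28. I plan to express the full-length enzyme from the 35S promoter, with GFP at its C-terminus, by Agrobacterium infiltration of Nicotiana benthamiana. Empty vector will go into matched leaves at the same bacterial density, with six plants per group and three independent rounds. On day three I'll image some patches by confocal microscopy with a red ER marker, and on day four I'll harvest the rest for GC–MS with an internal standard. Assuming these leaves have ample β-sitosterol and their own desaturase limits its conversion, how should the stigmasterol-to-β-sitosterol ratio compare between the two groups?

This P450 is anchored in the ER by its N-terminal helix, with its catalytic domain facing the cytosol, where it takes sterol from the membrane and electrons from the host's P450 reductase. GFP could interfere if it obstructed that anchor or the reductase contact, but your tag is at the opposite end from the targeting sequence, a position that microsomal P450s generally tolerate. The fusion should be active and overlap your red ER marker on day three.

With ample substrate and limiting native enzyme, the day-four stigmasterol-to-β-sitosterol ratio should be higher than in empty-vector leaves, as stigmasterol rises at β-sitosterol's expense. Expect the same direction in all three rounds, with the size varying with expression.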